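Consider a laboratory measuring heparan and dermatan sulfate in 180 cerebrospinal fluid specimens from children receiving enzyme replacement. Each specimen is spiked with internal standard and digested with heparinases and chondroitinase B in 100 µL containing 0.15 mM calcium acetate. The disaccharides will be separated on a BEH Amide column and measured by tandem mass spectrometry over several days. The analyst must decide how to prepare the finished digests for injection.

Once digestion is complete, add 5.3 µL of 50 mM EDTA to every digest, including calibrators and blanks, giving 2.5 mM. Heat alone would stop the enzymes, but without EDTA the column reportedly loses separation quickly, presumably through calcium exposure, and overlapping isomers can inflate results. Next, heat at 95 °C for 10 minutes, centrifuge, filter through 30 kDa regenerated cellulose, and add an equal volume of acetonitrile. Polyethersulfone and polypropylene filter plates can leach PEG-like polymers. Evidence for the column protection is limited, so follow isomer resolution in a pooled control.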